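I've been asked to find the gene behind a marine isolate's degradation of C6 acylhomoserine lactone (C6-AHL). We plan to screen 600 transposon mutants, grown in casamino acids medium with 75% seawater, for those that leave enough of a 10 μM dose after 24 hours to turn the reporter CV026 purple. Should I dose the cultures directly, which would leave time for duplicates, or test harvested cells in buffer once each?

What separates these options is the company the substrate keeps for a day. Whenever activity is measured as disappearance, the surroundings get their own chance to erase the signal. If they take it, removing the biological activity changes nothing I can see, and duplicates merely agree on the wrong answer.

The mutant I want would announce itself with a purple halo. If the medium wipes that out, it will look just like its parent. I could discard the very knockout I need, then persuade myself that the strain must have redundant enzymes.

With this medium, that is a real prospect. Seawater-based casamino acids medium, like seawater R2A, can eliminate the CV026 response to 10 μM C6-AHL without any bacteria. Whether alkalinity opens the lactone ring or something interferes with the reporter is unsettled, so adjusting the pH may not be enough.

I'll take the second route, after confirming that AHL incubated alone in phosphate-buffered saline (PBS) gives a strong halo. The mutants can grow in their usual medium. I'll pellet 0.5 mL of each, wash once, resuspend in 0.5 mL of PBS with 10 μM C6-AHL, and shake at 30°C for up to 24 hours. Every batch will include the parent, which should lose its halo, and a cell-free tube, which must keep it.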